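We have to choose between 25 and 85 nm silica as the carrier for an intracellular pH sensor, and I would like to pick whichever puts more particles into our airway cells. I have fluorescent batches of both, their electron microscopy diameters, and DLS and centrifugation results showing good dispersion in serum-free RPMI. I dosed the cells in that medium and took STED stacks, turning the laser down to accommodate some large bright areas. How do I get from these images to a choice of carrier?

Please repeat the exposure with serum before choosing. Those bright areas are probably silica that agglomerated on the cells, which your suspension tests would miss. A watershed cannot split them, and the reduced excitation probably hid single particles, so your ranking could be wrong.

Freshly dilute each stock into RPMI with 10% fetal bovine serum. Match them at about 9 × 10¹⁰ particles/mL, roughly 1.2 µg/mL for 25 nm and 50 µg/mL for 85 nm. Incubate for five hours, wash twice and fix. These conditions rest on a single cell line, so examine one coverslip per size. You want distinct spots without large surface clumps. If clumps remain, lower both doses.

Next, deconvolve whole-cell stacks, apply Otsu thresholds and a watershed, and count fully internal objects. For agglomerates of width w and particle diameter d, compare w/d, 0.91(w/d)² and 0.74(w/d)³ as chain, sheet and sphere estimates of particle number. These are rough, especially at 25 nm, so favour a carrier only if the ranges separate. That choice will apply to loading with serum.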